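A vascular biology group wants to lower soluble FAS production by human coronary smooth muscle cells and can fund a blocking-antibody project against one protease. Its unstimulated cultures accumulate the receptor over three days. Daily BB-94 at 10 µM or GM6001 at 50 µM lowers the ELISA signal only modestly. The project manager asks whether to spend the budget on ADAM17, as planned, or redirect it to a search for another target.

**Question 1. Do the present results justify moving the money?**

No. Doing so assumes that ADAM17-dependent release would have stopped under the drugs. Constitutive shedding measured over days can largely withstand both compounds, even with daily replacement, yet decline when ADAM17 is depleted. The group could abandon the right target. This behavior has no established explanation and rests on narrow evidence without confirmed drug activity, so it needs checking in the group's own cultures.

**Question 2. What work should precede the decision?**

Stable knockdown matters most. Introduce two independent lentiviral ADAM17 shRNAs separately, starting at one infectious unit per cell with magnetic assistance. Include non-targeting, empty-vector and untransduced cultures. Allow 48 hours each for expression, puromycin selection and recovery, adjusting puromycin from about 1.2 µg/ml by kill curve.

Next, collect fresh medium for 72 hours. Blot for ADAM17 at the outset and at harvest, distinguishing it from neighboring nonspecific bands. Measure FAS in the medium, since surface and total levels may not change. Normalize to cell number and compute 1 − (knockdown ÷ non-targeting control), with a confidence interval, across at least three biological replicates and two isolates.

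Meanwhile, express TIMP-1, TIMP-2 and TIMP-3 individually, with empty adenovirus as the reference. Titrate the dose and assay caspase-3, because a few hundred infectious units of TIMP-3 virus per cell can trigger apoptosis, especially after ADAM17 depletion.

**Question 3. How should the outcome direct the budget?**

Retain ADAM17 if both shRNAs reduce release. A response to TIMP-3 alone adds support, although it also inhibits other proteases. Dependence may be indirect, so any antibody will still need testing in this assay.

Redirect the money if strong, verified depletion leaves release unchanged and the interval excludes a worthwhile reduction, particularly if active TIMP-3 also does nothing. If depletion is poor or the shRNAs disagree, repeat the experiment before committing funds.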